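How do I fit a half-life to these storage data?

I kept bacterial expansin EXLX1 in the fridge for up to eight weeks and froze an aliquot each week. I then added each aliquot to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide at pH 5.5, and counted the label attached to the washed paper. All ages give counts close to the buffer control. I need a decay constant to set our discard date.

**Best answer:** Re-assay before fitting. At pH 5.5, HTG's optimum, even good expansin gives negligible stimulation. Expect the most at 4.5 and moderate stimulation at 6–6.8. Evidence is limited, so test fresh expansin at all four values. Subtract inactive-HTG blanks, divide counts with expansin by counts with buffer, and choose the largest reproducible ratio well above background. Include 0.33 mg/ml bovine serum albumin throughout, or any protein might mimic expansin. Then read your aliquots against a fresh-expansin dose curve, and validate the assay for stability work before trusting a half-life.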